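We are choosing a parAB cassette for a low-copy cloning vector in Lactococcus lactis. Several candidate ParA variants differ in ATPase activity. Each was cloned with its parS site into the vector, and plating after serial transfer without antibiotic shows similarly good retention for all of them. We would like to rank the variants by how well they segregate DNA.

Each generation preserves a share 1 − L of carriers, so their fraction F after n generations gives L = 1 − (Fₙ/F₀)^(1/n). However, genes expressed beside their centromere, even constitutively, can keep L low despite substantial defects. Equal retention therefore cannot establish equal function.

So also supply each operon from a compatible low-copy plasmid to a parS-only plasmid without killing systems. Adjust expression until wild type stabilizes it fully, select only the supplier, and compare L across alleles. Report both layouts. Separation can magnify small mini-F effects to hundreds-fold, but verify amplification in Lactococcus with a known weakened allele.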